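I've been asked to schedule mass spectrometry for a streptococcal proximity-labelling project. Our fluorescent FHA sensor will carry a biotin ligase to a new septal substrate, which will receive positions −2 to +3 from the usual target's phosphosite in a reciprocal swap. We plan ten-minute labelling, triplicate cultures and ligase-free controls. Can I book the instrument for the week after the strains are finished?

Naturally biotinylated proteins would be most people's worry, but the ligase-free controls will identify them.

My schedule really rests on a few residues serving as a complete delivery address. Intact partners can recognise each other over a wider area, and a plentiful site can outcompete a preferred one. One or both effects probably operate with this sensor. I expect the ligase to remain on the old target, more weakly, so we would credit that protein's neighbours to the new one.

Exchanging phosphopeptides needn't release or capture an FHA domain in cells, so I'll hold the booking until delivery is demonstrated. First I'll test the recipient in a strain whose original phosphothreonine is alanine, requiring any signal to depend on the kinase and the new threonine.

If none appears, I'll model both whole substrates with the domain and mutate target-specific contacts on each side and together, checking phosphorylation, sensor level and aggregates. I'll also compare domains with different preferences, since agreement on one target would suggest phosphosite availability. Transferring a second surface is unproven, so it gets development time with no promised delivery date.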